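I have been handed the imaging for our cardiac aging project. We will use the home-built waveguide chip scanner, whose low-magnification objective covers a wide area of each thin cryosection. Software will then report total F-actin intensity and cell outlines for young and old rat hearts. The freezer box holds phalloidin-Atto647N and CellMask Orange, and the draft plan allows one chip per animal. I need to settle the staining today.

I need two chips per animal, carrying adjacent sections, with one stain each. Used together on a waveguide, phalloidin and CellMask leave bright deposits that my software would add to the actin total. Phalloidin alone does not, and Atto565 suffers too, so changing fluorophores would gain me nothing. The evidence is only qualitative, so I will inspect the bare waveguide beside my actin sections. CellMask also binds the chip itself. Before recording outlines, I will bleach through the waveguide until the off-tissue background flattens.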